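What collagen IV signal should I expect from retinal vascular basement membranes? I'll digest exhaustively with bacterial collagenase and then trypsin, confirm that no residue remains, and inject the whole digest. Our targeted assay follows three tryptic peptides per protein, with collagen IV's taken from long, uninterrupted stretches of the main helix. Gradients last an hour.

**Best answer:** Poor solubility is the usual worry, but your residue check covers it.

You're measuring a target after attacking it, and such signals often persist, much as alkali-extracted tuberculosis DNA, for unknown reasons, still sequences. That requires the measurement to include something that survives. An untargeted tryptic search of this digest gives collagen IV roughly 13–21% of matrix peak area, with α1 about twice α2, probably thanks to its resistant NC1 end domains.

Your assay reads none of those domains. All three peptides lie in the very structure that collagenase cuts, and their fragments won't match the masses you monitor. So the ordinary prediction holds: expect little or no collagen IV signal, run as planned, and report that protein as not measurable by this assay.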